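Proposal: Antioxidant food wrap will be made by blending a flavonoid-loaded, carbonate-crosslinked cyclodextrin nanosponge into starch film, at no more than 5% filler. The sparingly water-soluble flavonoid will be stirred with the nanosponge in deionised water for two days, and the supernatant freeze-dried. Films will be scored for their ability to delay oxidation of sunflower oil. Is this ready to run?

Review: The loading medium appears to have been picked for affinity, with no allowance for how much solute it carries. When a solid network is being filled, supply can outweigh affinity, probably because undissolved material cannot get inside. Water carries very little of your flavonoid, and any filled nanosponge that settles will miss the freeze-dryer. With filler capped at 5%, you cannot compensate by adding powder, and might reject a workable wrap as inactive.

Please revise before casting films. Although ethanol weakens cavity binding, loading from it and collecting the solid can yield around ten times the drug content of your route. The evidence is narrow, so include water and 50% ethanol arms, removing undissolved flavonoid before adding the carrier so that it cannot count as loading, and recovering the solid in each.

First make sure that a pinch of polymer neither dissolves nor turns sticky in absolute ethanol. Dissolve the flavonoid completely at 10 mg/mL, add carrier at 5 mg/mL, and stir for 48 hours at room temperature, protected from light. Filter and dry for three days at 25 °C. Extract 20 mg of each product into 10 mL of ethyl acetate, and choose your filler by UV assay.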